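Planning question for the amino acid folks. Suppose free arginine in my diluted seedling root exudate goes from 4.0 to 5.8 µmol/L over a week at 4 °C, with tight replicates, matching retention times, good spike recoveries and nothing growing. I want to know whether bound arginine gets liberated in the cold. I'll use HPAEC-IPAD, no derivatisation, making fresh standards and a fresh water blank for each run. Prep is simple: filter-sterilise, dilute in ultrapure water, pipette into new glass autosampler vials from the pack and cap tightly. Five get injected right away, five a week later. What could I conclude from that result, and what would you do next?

The later samples will have had a week for bound arginine to be released, but they will also have had a week in contact with new glass. The standards and water blank, made fresh for each run, will have had neither. Could the detector respond to that contact?

It plausibly could. New glass can release sodium and other alkaline material into weakly buffered water, even in the cold. Arginine is barely retained on the anion exchanger and elutes close to the void, where unretained material and local pH disturbances can change the current at a gold electrode. Leachate might therefore add to the peak being integrated as arginine, and an apparent 1.8 µmol/L would not require a large disturbance.

Would the quality checks expose this? Matching retention time is weak evidence of identity so near the void. Spike recovery can be excellent on top of an added background signal, and vials from one pack could leach consistently enough to give tight replicates. The fresh blank would stay clean because it has had no time to leach.

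Other explanations fit less well. Evaporation would have to remove nearly a third of the volume from tightly capped, cold vials. Fresh standards account for changes in detector sensitivity, and filtration with no growth makes microbial production unlikely. Peptidases do pass through a sterilising filter, so real liberation remains credible, but this result would establish only that the signal at arginine's position rose during storage in glass.

I would run the week with the same diluted exudate split between those glass vials and polypropylene ones, with ultrapure water stored alongside in both, all measured at the start and end.

If water in glass gains a comparable peak while exudate in polypropylene stays flat, attribute the rise to the vials and stop using them. If exudate rises in polypropylene while its stored blank stays clean, that supports liberation in the cold. If both happen, take the size of the real increase from the polypropylene samples alone.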